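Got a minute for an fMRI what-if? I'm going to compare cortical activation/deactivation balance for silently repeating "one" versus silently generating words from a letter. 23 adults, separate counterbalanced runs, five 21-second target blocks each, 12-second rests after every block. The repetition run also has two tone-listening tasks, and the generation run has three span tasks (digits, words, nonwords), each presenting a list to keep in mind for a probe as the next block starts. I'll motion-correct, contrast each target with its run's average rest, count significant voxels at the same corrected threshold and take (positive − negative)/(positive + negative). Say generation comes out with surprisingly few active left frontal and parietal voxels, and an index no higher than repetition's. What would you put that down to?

Each map shows the target minus whatever people were doing during that run's rests, so I would look at those rests first. In the repetition run, nothing needs remembering after a block. In the generation run, every span block leaves a list to be held until the next block starts, so people will spend the intervening rest silently rehearsing it. Rehearsal engages left inferior frontal, premotor and parietal cortex, much the same regions you expect from generation.

Assuming five blocks per task, 15 of that run's 20 rests, or 180 of 240 seconds, are really retention intervals. As a rough illustration, if generation raises the signal by 0.8% and rehearsal by 0.6%, the average baseline rises by 0.45% and your contrast shrinks to 0.35%. More than halving the effect can push most voxels below a corrected threshold. Where rehearsal sufficiently exceeds generation, voxels turn negative. Rehearsal also suppresses default-mode regions, hiding some true deactivation, so the index is distorted on both sides, but the missing left frontal and parietal positives are just what this baseline predicts.

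Haemodynamic lag is the other candidate. The response trails by about five seconds and takes ten or more to settle, so 12-second rests are never entirely clean. However, that affects both runs and can largely be modelled, whereas rehearsal lasts throughout the interval and affects only one.

I would put the result down to verbal working memory in the generation run's baseline, and would not infer that generation recruits no more cortex than repetition. Before scanning, move each probe inside its own span block, or put both targets in one run with shared, task-free rests of about 20 seconds. If the design must stay, model retention separately and use only the five rests following generation, with five matching rests for repetition. That is noisier, but the left-sided activation should largely return.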